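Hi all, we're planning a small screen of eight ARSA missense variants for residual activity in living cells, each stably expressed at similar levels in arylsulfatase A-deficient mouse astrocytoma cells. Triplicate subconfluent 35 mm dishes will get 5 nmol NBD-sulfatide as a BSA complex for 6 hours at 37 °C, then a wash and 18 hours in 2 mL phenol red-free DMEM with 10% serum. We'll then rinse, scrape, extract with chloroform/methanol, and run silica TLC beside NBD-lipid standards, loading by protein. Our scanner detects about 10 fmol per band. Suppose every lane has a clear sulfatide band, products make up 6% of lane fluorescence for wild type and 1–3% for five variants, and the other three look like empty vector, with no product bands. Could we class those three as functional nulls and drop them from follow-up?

Expression is similar and every lane contains sulfatide, so I doubt that missing protein or failed labelling explains the three blanks. Wild type also shows that some substrate reaches working enzyme. But it yields only 6% product, so the weakest positive, at 1%, already gives a sixth of the wild-type signal. A few percent of normal ARSA activity can matter clinically, so I need to see well below that.

Is 10 fmol sensitive enough? Assuming proportionality, a variant with 2% of normal activity would give 0.12% product, requiring about 8 pmol in the lane, or more if the product splits between bands. That is under 0.2% of the 5 nmol offered, which sounds easy, but the dose tells me little about what survives uptake, chase and loading. A visible 1% band guarantees only about 1 pmol per lane, and a clear sulfatide band requires even less.

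That estimate also assumes products stay in the cells. Short-chain NBD lipids transfer readily to albumin and lipoproteins, and these cells spend 18 hours in serum. At a typical 2.5 mg/mL albumin in 10% serum, 2 mL contains about 75 nmol, fifteen times the entire dose. NBD-galactosylceramide and its downstream products could therefore leave with the discarded medium. I don't know the fraction lost, but nothing here excludes most of it, and wild type could stay visible while a weak variant falls below detection. Triplicates would simply reproduce that loss.

I'm confident these data would not establish nulls, though the three may prove inactive. I would keep them as having no detectable cell-associated product and retest them beside wild type and empty vector, extracting the chase medium as well as the cells. I would also dilute wild-type extract into empty-vector extract, and drop a variant only if both fractions stay blank while 1–2% of the wild-type signal remains visible.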